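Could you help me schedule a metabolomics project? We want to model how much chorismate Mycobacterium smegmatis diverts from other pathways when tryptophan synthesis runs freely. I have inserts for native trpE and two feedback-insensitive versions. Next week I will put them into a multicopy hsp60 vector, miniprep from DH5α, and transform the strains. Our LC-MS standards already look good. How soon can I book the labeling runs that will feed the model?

What catches my eye is a constitutive promoter driving feedback-insensitive TrpE during the DH5α step. Because hsp60 is active there, the diversion you hope to measure could kill your cloning host. You may obtain only the native construct, regardless of rich medium or omitting the partner subunit. A rare variant survivor could be inactivated, and your model would then wrongly say that feedback hardly matters.

Book the instrument once you have verified strains, and build them this way. Prepare electrocompetent M. smegmatis this week. Ligate directionally, exchange the variant reactions into water, and electroporate them without any E. coli passage. Plate all the cells on selective agar and allow three to five days. Identify inserts by PCR across a vector junction, then confirm by digestion and complete promoter and insert sequencing, using PCR products throughout. Before labeling, look for reduced fluoro-anthranilate susceptibility without added tryptophan.

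The toxicity explanation has not been tested directly, and your species is an extrapolation. A small parallel DH5α transformation of all three ligations will indicate whether it applies.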